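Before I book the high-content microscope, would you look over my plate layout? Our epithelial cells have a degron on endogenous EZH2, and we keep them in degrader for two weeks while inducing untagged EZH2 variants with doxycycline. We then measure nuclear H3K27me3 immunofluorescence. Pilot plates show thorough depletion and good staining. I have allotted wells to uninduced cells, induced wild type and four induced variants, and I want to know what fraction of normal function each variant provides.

Make room on every plate for cells induced to express catalytically dead EZH2, such as Y731F, under the same degrader and doxycycline schedule. Those wells should set your floor.

Two weeks of depletion leaves uninduced cells much like an unrescued knockout, where EZH1 protein can climb and apparently sustain some methylation. Restoring EZH2 reverses that climb regardless of catalytic activity. Subtracting uninduced wells could thus erase the entire contribution of a weak variant.

Tune induction to roughly endogenous levels, and confirm by co-immunoprecipitation that each protein, including the dead one, enters PRC2. Take the median nuclear intensity per well and average the wells for each condition to obtain I. Then calculate (I_variant − I_dead)/(I_WT − I_dead) per plate, and repeat with independent cultures. A variant that is unstable or stays outside the complex needs a flag and a comparison with uninduced wells, as its signal might come from EZH1.

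This reasoning rests on limited, correlative knockout evidence. Check it by blotting EZH1 with and without induction and scoring the uninduced wells. Should they match the dead wells, either baseline will do.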